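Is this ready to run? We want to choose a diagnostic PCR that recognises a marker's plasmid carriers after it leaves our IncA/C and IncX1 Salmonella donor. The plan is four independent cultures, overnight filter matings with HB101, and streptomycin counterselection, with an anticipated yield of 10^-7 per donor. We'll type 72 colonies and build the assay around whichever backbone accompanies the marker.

Best answer: Notice that a single strain will define your whole list of targets, in a process that hardly ever succeeds. The few successes may come from DNA being reshuffled in different ways, and what predominates in one host can be scarce in another.

If HB101 happened to return only IncX1 carrying the transposed marker, you would design around that, and your assay could miss or misclassify IncA/C carriers. Picking more HB101 colonies wouldn't remove the bias.

So change the allocation first. Recipient identity can decide which products you get, even within recA⁻ laboratory E. coli. Not every lab finds this, and it remains unexplained, so see whether your donor shows it. Mate each culture with HB101, DH5α and a non-K-12 laboratory strain, using suitable counterselection for each. Type 24 colonies apiece for the marker and both replicons, and compare restriction patterns with the donor's.

Before fixing the targets, transform every product type into the same plasmid-free host, then cross it with a common recipient and its original one. That should distinguish carriers that form rarely but conjugate efficiently from those that still need a helper.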